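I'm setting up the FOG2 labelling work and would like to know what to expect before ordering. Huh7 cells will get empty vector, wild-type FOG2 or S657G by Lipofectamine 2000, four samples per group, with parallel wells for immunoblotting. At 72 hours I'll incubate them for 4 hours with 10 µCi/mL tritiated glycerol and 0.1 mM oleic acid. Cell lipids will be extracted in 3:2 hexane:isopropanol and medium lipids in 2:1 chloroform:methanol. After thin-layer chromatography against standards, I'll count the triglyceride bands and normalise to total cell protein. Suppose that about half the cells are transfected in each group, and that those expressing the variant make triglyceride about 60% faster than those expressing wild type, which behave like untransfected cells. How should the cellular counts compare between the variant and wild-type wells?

I start from the fact that the extract pools every cell in the well. If half the cells work at the baseline rate and half at 1.6 times that rate, the average is 0.5 × 1 + 0.5 × 1.6, or 1.3. Wild-type wells stay at 1, and normalising to total protein doesn't undo this dilution.

Could the variant change glycerol uptake and so distort the counts? Label must enter, be phosphorylated and mix with glycerol-3-phosphate made from glucose, so a change in that pool's specific activity would alter counts independently of synthesis. To erase the expected difference, though, it would have to fall by nearly 40% in expressing cells. Nothing here suggests such a shift, and the medium and labelling conditions are matched. I would keep it as a limit on mechanistic interpretation without changing the prediction.

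I also wonder whether labelled triglyceride leaves the cells or turns over. Huh7 cells secrete lipoprotein triglyceride rather poorly, and over four hours with oleate most newly made triglyceride should remain in droplets. Secretion would have to divert a substantial share selectively in variant wells, which the medium extracts would reveal.

So I expect cellular triglyceride counts per milligram of protein to be about 30% higher in variant wells than in wild-type wells, with wild type close to empty vector. For example, 10,000 dpm in wild type would correspond to about 13,000 with S657G. I would plan around that 1.3-fold difference, using the immunoblots to confirm comparable expression.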